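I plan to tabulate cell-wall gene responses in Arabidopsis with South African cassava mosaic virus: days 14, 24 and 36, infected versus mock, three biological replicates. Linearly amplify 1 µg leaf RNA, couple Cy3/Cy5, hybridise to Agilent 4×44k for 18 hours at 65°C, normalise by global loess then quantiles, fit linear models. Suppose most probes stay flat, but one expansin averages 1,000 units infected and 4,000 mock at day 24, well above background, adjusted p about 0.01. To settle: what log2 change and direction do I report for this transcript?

The arithmetic is a ratio of 1,000 to 4,000, so the question is whether the measurement could produce a fourfold difference that was absent from the leaves. Linear amplification and two-colour normalisation were developed for polyadenylated eukaryotic RNA from broadly similar samples. They rely on a given transcript amplifying equally well in both preparations, and on most genes being unchanged at each intensity.

Expansin mRNA is an ordinary nuclear-encoded, polyadenylated transcript, and 1 µg of leaf RNA is ample input. Amplification does favour some sequences and their 3′ ends, but the same probe is compared between infected and mock tissue, so that preference largely cancels. Explaining this result would require a consistent fourfold difference in recovery of this transcript while most others were unaffected, which is unlikely.

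Normalisation deserves a look because a virus could, in principle, shift much of the transcriptome, and loess and quantile adjustment would then make stable genes appear to move. Flat normalised data cannot exclude a perfectly uniform shift. However, erasing this decrease would require the bulk of transcripts to rise about fourfold per cell together, which is implausible for geminivirus-infected leaves. The mostly flat probes fit the method's assumptions, and the result is understood, as usual, relative to the overall mRNA pool.

Dye bias is similarly too small. Loess removes the intensity-dependent part, and residual probe-specific bias is typically a few tenths of a log2 unit, as a rough estimate, against two full units here. Both signals are also well above background, where ratios are most dependable.

The transcript should be reported as log2(infected/mock) = −2, meaning fourfold lower, or 75% reduced, in infected leaves at day 24, with adjusted p ≈ 0.01. The table should carry the fitted model coefficient, which may differ slightly from −2 because it averages log intensities.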